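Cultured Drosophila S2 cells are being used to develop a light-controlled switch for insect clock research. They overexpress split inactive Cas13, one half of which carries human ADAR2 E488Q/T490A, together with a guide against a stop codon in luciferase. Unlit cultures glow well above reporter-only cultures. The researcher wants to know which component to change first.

The deaminase stays active without recruitment, so dark signal accumulates in layers. Measure normalized reporter alone (R), then successively add the deaminase half (A), guide (G) and remaining half (D), matching deaminase expression. Then

D−R = (A−R) + (G−A) + (D−G).

These terms approximate unguided editing, guide contribution and reassembly. Overexpressed hyperactive enzyme tends to make the first dominant, so shorter guides remove little. That ranking is unproven in fly cells, so check (A−R)/(D−R). If it is large, compare variants for the best light-to-dark ratio with adequate editing, since E488Q/T490A raises both signals.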